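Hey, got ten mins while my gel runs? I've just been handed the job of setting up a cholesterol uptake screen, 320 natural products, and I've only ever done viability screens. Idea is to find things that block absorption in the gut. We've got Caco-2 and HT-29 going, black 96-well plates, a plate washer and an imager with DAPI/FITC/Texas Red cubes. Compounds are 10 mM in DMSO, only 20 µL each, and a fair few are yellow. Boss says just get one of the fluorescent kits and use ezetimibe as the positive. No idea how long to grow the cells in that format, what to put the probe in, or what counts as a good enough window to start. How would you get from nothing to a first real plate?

Validate the probe and control first. Ezetimibe often works weakly in Caco-2, and many kits use 22-NBD-cholesterol, which can bypass micelles and the receptor SR-BI, hiding real hits. This varies between labs, so check that your probe responds to 10 µM BLT-1, an SR-BI inhibitor.

Seed 20,000 Caco-2 per collagen-coated well and differentiate for 14 to 21 days.

Deliver 5 µM TopFluor cholesterol in serum-free micelles (5 mM taurocholate, 0.3 mM oleate, 0.1 mM phosphatidylcholine). Pretreat for an hour, label for two, wash gently and image with Hoechst to flag toxicity.

Run half a plate each of vehicle and 50 µM ezetimibe (possibly off-target at this dose), aiming for Z′ above 0.4 on two days. If it fails, try excess unlabelled cholesterol as your control, or NPC1L1-overexpressing cells for that mechanism.

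Then screen four plates in duplicate at 10 µM, using an intermediate dilution to conserve stock. Image before adding probe to catch fluorescent yellow compounds, and check hits without cells for quenching or micelle precipitation.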